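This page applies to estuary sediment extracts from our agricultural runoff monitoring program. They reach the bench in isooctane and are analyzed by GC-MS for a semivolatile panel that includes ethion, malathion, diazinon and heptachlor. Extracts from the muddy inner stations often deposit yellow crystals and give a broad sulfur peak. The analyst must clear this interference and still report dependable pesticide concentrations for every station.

The four named pesticides are ones that EPA Method 3660B lists as vulnerable to copper, but the copper in that warning is fine powder. With the granules specified below, plan on solvent recoveries near 85–90%, with little difference among the four. Do not divert samples to tetrabutylammonium sulfite merely because these targets are present. It requires more handling and is more prone to leave part of a panel poorly recovered.

1. **Select high-purity 10–40 mesh copper, and never substitute powder.** The low surface area of 0.4–2 mm grains probably protects the pesticides. Rinsing and cooling may also matter, so neither is optional.
2. **Activate it with concentrated hydrochloric acid in the hood.** This strips oxide so that sulfur can reach the metal.
3. **Triple-rinse with ultrapure water, then methanol, then dichloromethane.** Each liquid clears the one before, starting with the acid.
4. **Add about half a teaspoon, repeating until an addition stays unstained.** Sulfur content varies between stations, so a fixed dose is unreliable.
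5. **Hold overnight in the refrigerator.** Supply more copper if staining has advanced, because sulfur may remain.
6. **Process a blank.** Phthalate and adipate plasticizers can enter during cleanup.
7. **Process three solvent spikes of the full panel.** Individual compounds can fall far below the typical recovery.
8. **Add internal standard after treatment, including to untreated reference portions.** Late addition keeps it from masking losses. Percentage recovery equals 100 × (analyte/internal standard, treated) ÷ (analyte/internal standard, untreated).
9. **Investigate if the four pesticides are well under 80%.** Fine particles, acid residue and dose should be ruled out before copper is abandoned.
10. **Verify with a spiked estuary extract.** Subtract native residues and confirm loss of the peak at m/z 64 and 256. The planning figure has limited support, from clean isooctane at about 1 ng/µL. Real matrices, trace levels, other solvents, heat and longer contact each need their own check.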